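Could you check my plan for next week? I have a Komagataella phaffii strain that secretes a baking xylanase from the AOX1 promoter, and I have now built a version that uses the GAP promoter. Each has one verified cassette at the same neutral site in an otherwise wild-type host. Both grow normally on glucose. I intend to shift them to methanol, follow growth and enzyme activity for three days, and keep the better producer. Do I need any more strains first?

Your two strains and the untransformed host are enough.

A switch to GAP calls for more strains when it controls the cell's only copy of a methanol-induced activator such as Mit1. Native activator expression climbs on methanol, and one GAP-driven copy cannot keep up. The methanol enzymes are then underexpressed and growth slows, so you would have to test several copy numbers and follow formaldehyde.

Your host is otherwise wild type, which means that MIT1 still has its own promoter. You have only changed how the xylanase is transcribed, and the ordinary comparison will answer your question.

1. Grow three independent cultures of each strain on glucose.
2. Wash the cells and resuspend them in methanol medium at equal density.
3. Give every flask the same aeration and methanol additions.
4. Record density and supernatant activity daily, subtracting any activity from the host control.
5. Compare activity per litre and per unit of biomass.

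Keep whichever strain produces more under the conditions you intend to use.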